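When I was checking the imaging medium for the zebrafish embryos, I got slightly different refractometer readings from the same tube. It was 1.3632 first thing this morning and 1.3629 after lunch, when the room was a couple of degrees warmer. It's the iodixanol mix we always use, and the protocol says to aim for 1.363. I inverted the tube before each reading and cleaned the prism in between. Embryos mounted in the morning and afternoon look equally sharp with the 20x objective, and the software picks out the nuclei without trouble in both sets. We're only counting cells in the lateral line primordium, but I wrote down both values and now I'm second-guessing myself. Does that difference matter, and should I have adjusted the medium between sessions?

No, that difference doesn't matter, and you were right to leave the medium alone. Both readings round to your target of 1.363.

The refractive index of a water-based solution falls by roughly 0.0001 for each degree Celsius of warming, so a slightly warmer room would explain most of your 0.0003 drop. The remainder is within the ordinary repeatability of many refractometers. Even if yours compensates for temperature, a small change in the fourth decimal place is unremarkable.

A shift that size is also much smaller than the variation in refractive index within the embryo itself, and it will have no noticeable effect at 20x on something as superficial as the lateral line primordium. Your equally sharp images and reliable detection of nuclei confirm that, so you can analyze the morning and afternoon counts together without any optical correction. Adjusting the medium would have meant changing the iodixanol concentration by only about 0.2 percentage points, with nothing to gain.

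Keep both values in your notebook, and carry on inverting the tube and cleaning the prism as you have been. If you jot down the temperature beside each reading, small shifts like this will be easy to recognize next time.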